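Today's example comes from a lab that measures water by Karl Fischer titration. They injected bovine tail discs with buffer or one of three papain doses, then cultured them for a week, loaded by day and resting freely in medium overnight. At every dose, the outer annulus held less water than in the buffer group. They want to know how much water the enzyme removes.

Those buffer discs spent their nights soaking without surrounding muscle or ligament. Their outer annulus can swell, so papain discs can look dry while staying near native hydration, whichever instrument you use. Randomize discs from each tail to a fresh group too, and titrate those on dissection day. Subtract that baseline from every cultured group, accounting for animal. Only a fall below fresh supports dehydration. If controls rose and papain discs match fresh, with confidence intervals inside a preset margin, report absent swelling. Laboratories disagree about this swelling, so check your own controls.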